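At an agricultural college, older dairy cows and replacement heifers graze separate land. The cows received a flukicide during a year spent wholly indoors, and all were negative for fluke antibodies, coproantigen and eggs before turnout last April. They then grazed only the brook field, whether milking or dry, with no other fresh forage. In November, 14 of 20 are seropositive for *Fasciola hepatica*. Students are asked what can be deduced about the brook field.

Apart from test error, a November positive has two possible origins: earlier infection or infection since turnout. Thus, positives equal carried-over cases plus new cases. In untreated cows with previous grazing, the first term can be large, because surviving flukes can apparently sustain antibodies for years.

Here, treatment, prolonged housing and negative spring tests make that term effectively zero. All fourteen are therefore new cases, giving a seasonal seroconversion risk of 14 ÷ 20, or 70%. The brook field was their only exposure, so it transmitted fluke, and control should include these cows.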